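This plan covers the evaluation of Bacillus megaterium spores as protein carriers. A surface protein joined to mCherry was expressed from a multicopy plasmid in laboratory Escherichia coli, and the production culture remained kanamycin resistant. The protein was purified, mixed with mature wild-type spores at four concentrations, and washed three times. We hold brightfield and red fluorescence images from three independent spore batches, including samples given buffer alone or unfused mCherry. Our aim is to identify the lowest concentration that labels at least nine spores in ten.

The proportion of red spores can be read as an ordinary binding response. A plasmid becomes a concern when sporulating cells must express the fusion from it. Many of their spores can then be dark despite marker retention above 99%, and a single chromosomal copy usually gives fainter but more even labeling. Here the plasmid served only to manufacture protein in E. coli. Every spore was exposed to the purified product after maturation, so there is nothing to integrate and no reason to test the spores for resistance.

The analysis will proceed as follows.

1. Choose a few hundred spores per sample from the brightfield channel.
2. Set the fluorescence cutoff using spores given buffer alone.
3. Calculate p as the number above the cutoff divided by the number examined, n, with standard error sqrt(p(1 − p)/n).
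4. Plot p against concentration for each batch, alongside unfused mCherry to show nonspecific adsorption.

We will select the lowest concentration at which p reaches 0.90 in all three batches.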